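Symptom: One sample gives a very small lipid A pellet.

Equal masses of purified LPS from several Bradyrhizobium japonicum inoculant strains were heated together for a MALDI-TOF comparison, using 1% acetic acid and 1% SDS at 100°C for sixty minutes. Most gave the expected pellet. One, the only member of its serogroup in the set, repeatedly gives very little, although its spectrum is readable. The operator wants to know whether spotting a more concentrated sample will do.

The poor yield follows the odd serogroup, which suggests, without proving, that this LPS resists cleavage. Concentrating a partial release preserves any bias.

Look for a surviving ladder by silver-stained SDS-PAGE, loading treated LPS beside equal and one-tenth amounts of untreated LPS. If it outstains the one-tenth lane, increase acid and SDS together to 2%, and to 4% should that fail. Test each strength hourly through four hours at 100°C, and use the first condition that eliminates the ladder, for this strain only. Validate its spectrum against another LPS batch hydrolyzed in 1 M acetic acid (100°C, 1.5 to 4 hours).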